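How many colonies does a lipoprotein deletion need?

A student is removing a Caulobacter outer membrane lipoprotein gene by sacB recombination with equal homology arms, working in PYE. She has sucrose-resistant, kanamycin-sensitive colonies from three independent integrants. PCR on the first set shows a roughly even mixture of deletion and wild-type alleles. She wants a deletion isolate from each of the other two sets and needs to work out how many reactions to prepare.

The usual calculation takes the deletion frequency from the arm lengths, and its weakness is that it assumes both products survive equally well.

Let p be the fraction of excisions that leave the deletion, and let s be the mutant's recovery relative to wild type. Among colonies, the deletion frequency is then f = ps/(ps + 1 − p). Equal arms give p near one half, so f = s/(1 + s). The chance that n independent colonies contain no deletion is (1−f)^n.

As s approaches zero, no practical n suffices. This can happen when OpgH depletion strains are constructed in PYE, and the remedy there is M2G with inducer. Another envelope mutant that could not be recovered would also justify changing medium.

This student's deletion, however, already makes up about half of the colonies obtained in PYE. Thus s is near one, and the ordinary calculation holds. For a 1% risk of missing it, n = ln(0.01)/ln(0.5), which rounds up to seven. She should keep PYE and test eight colonies per set with primers outside the arms.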